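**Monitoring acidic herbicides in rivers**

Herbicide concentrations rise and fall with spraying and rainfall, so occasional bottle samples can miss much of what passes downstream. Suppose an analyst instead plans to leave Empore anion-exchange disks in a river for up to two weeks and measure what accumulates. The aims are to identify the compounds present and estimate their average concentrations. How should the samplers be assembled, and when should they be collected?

Cover each disk with a 0.2 µm polyethersulphone membrane as standard. Acidic herbicides pass through with no noticeable lag and almost no retention, and the assembled sampler is serviceable for about two weeks.

Omitting the membrane is tempting because uptake is faster. However, an exposed disk can begin to deteriorate physically after approximately a week in river water, becoming troublesome to handle even though its extract may remain satisfactory. This observation is anecdotal, and its reach beyond laboratory tanks is unsettled. Exposed disks can also give less consistent results and approach equilibrium sooner, both of which hinder averaging.

Where faster uptake is essential, expose bare and covered disks together in the intended water and flow, and examine a few of each after 4, 7 and 14 days. Screening for presence over one to four days is the first application to try, though it lacks field validation.

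For routine work, use covered disks. Allow up to two weeks for identification, but for averages follow the fastest-equilibrating compound, collecting within about ten days for mecoprop, dichlorprop or fluroxypyr.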